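An ion 44 mass units too light can appear after a very electron-rich brominated ring is deprotected with hydrochloric acid. Chlorine has replaced bromine, probably because the acid makes bromination reversible. Switching to hydrogen bromide means that any exchange restores the intended compound.

An unexpected peak also appears when splicing of plant bZIP60 RNA is assayed by PCR. Even unspliced template yields some product of the spliced size, probably through miscopying at a double hairpin. Both signals come from molecules that the experimenter's own procedure made out of susceptible material.

**Exercise**

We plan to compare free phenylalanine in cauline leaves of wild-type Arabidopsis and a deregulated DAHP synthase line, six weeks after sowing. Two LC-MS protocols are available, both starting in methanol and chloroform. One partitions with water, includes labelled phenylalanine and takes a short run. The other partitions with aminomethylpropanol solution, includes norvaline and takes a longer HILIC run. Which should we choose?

**Solution**

The protocols expose a precursor-rich sample to different chemical conditions. Wherever a precursor is fragile, those conditions decide how much of it reaches the detector as something else. Arogenate matches the sensitive ring or hairpin, and the slightly acidic extract matches the acid or PCR. With water, about half of it becomes phenylalanine. The deregulated line can read up to sixfold too high, while wild type changes little, so their difference swells. The labelled standard looks reassuring, but tracks only losses.

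Choose the second protocol, which, like the chemist's solution, changes the offending reagent. Use the 2-amino-2-methyl-1-propanol cold, at 1% and pH 10, adding 135 µL with 75 µL of chloroform per 175 µL of supernatant. This limits conversion to 1–5%. Keep the dried extract alkaline by redissolving it in 80% methanol with 1 mM NaOH. Retain the longer run too, because arogenate forms phenylalanine ions in the spectrometer and fragmentation cannot distinguish them. Assign the true peak by a phenylalanine standard's retention time.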